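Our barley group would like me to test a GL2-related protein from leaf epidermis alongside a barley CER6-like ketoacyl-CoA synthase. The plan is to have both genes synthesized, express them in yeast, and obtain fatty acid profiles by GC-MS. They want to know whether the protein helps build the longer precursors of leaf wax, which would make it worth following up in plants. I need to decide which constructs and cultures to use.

I should express both barley genes from GPD on high-copy plasmids in wild-type diploid INVSc1, and grow the cells in selective glucose medium at 30°C for 72 hours.

My reason comes from maize, where ZmKCS5 or ZmKCS6 paired with GL2 or GL2-LIKE makes 30:0 in this yeast under those conditions. The familiar GAL1 induction, with 48 hours in galactose, only raises the levels of chains the host already makes. Whether barley proteins share that dependence is unknown, but I am building from scratch, and an extra day of culture costs far less than dropping a good candidate.

Alongside the pair I need each gene alone and the empty vectors. I'll verify that a trace of added 30:0 shows up in a control extract, then assess abundance and maximum length as separate outcomes.

If nothing longer appears, I'll tell the group that I found no extension in yeast under this regime, and leave the candidate on their list. If a longer acid appears only with both genes, I'll repeat it in BY4743 and recommend starting the plant work.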